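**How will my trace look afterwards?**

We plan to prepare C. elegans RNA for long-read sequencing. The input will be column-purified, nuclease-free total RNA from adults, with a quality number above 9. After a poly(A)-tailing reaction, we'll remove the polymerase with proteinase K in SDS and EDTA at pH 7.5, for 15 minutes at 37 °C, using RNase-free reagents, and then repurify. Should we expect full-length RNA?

**Best answer**

A warm wait before purification is worth thinking about, because a sample goes on reacting whenever its active ingredients remain together. Whole worms incubated in detergent and proteinase K give degraded RNA at normal yield, probably because their nucleases work during the slow lysis. That is why intact worms are bead-milled without predigestion.

But the process needs something in the tube that can attack RNA. Your input is already nuclease-free, and no worm tissue is present. Proteinase K itself cuts protein, and 15 minutes at that temperature and pH, with EDTA, causes negligible chemical hydrolysis.

Expect full-length RNA, lengthened by the added tails, with the ordinary small loss on cleanup. Run the digestion as written, repurify, and make your library.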